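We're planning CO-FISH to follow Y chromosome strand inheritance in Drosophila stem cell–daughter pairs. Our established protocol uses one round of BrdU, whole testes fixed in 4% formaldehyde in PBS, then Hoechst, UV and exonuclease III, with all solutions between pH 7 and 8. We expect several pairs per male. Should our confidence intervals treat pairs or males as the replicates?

Before counting anything, I'd ask whether a preparative step could create what you score, since reagents can change more than intended. Reducing one kind of nitro compound in hydrochloric acid, for example, can also chlorinate it, by an unknown route. The CO-FISH counterpart is the 45% acetic acid squash fixative, which can give signal without BrdU, probably by nicking DNA, and so confuse strand assignments.

That problem requires acid exposure, and your tissue never goes below pH 7. Keep your fixation as it is and score normally. Treat males as the independent replicates, using a binomial model with pairs grouped within each male.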